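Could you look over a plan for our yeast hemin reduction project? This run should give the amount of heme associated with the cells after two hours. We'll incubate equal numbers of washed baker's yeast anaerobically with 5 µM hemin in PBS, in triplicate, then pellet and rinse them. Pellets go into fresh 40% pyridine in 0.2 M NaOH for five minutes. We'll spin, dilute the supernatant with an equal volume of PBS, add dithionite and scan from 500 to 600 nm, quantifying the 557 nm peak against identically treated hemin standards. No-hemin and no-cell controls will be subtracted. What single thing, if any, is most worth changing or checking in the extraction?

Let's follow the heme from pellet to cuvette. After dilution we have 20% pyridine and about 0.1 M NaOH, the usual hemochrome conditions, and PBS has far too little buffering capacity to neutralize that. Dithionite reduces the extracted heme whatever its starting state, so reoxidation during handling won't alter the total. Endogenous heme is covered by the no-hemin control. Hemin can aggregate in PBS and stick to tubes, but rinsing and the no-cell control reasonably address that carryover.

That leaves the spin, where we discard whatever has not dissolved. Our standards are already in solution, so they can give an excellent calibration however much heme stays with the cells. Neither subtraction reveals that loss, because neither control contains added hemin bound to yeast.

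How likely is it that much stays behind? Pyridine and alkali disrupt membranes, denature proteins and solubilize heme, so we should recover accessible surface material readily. The same chemistry works on hemin that has aggregated or entered the cells, and the remaining wall lets small molecules through. We have no specific reason to expect a substantial trapped pool.

Opening the cells does raise another question, given that this is a reduction project: could their contents alter what we read? Leaked reductants might turn ferric heme ferrous after the incubation has ended. If we were comparing the peak before and after dithionite to measure cellular reduction, that could inflate the answer. Here we scan only after dithionite, when all the heme is ferrous anyway, so reducing some of it a few minutes earlier adds no signal. Any native heme released alongside comes out of the no-hemin cells too, and we subtract it.

For a total amount, then, a strong extractant suits our purpose, and the standards end up in the same solvent and oxidation state as the samples. We should run the extraction as written, with 40% pyridine for five minutes, resuspending the pellets thoroughly as usual.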